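When you study spontaneous spreading depolarization (SD) in submerged hippocampal slices bathed in 0 Mg²⁺/5 mM K⁺, you might expect species and chamber to be matters of convenience. In fact, they largely decide whether you get SD. With flow above and below the slice, about 80% of mouse slices develop SD within an hour. Rat slices under the same conditions give little or no SD, although about three quarters give seizure-like events. With flow above only, SD in mouse slices falls to about 20%.

For spontaneous SD in submerged slices, use mice and a dual-flow chamber. Expect usually one SD in the hour, at an unpredictable time averaging about half an hour.

This holds for 350 μm horizontal slices at 32°C, from C57BL/6 mice of either sex aged about three to five weeks and male Sprague–Dawley rats aged about three to six weeks. The rates aren't established for adults, female rats, rats with one-sided flow, other strains or thicknesses, warmer baths or longer exposures. The species difference persists when both animals are about three weeks old, though the evidence for that is anecdotal.

One guess at the cause is that mouse slices retain more circuitry at the same thickness, and that dual flow supplies more oxygen. Alternatively, the larger rat slices may be less well oxygenated.

If your project depends on rats, even very young ones, run this check before paying for a change of species or rig:

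1. Prepare about six rat and six age-matched mouse slices, 350 μm thick, from several animals.
2. Interleave them in a dual-flow chamber, running 0 Mg²⁺/5 mM K⁺ at 5–7 mL/min and 32°C.
3. Record DC potentials in CA3 for an hour. Score SD as a slowly recovering negative shift of a few millivolts, and seizure-like events as trains of bursts with little shift.

If neither species gives SD, check flow, viability and DC recording. If rats give SD, keep them and plan from your own rate.

If only mice give SD, decide by what your question needs. If epileptiform activity will answer it, rats remain a reasonable choice, and the first thing to try is making seizure-like events your primary outcome under dual flow. If you need SD in rats, first try a true interface chamber, where spontaneous SD may be rare and anecdotally can take two hours, or focal potassium if triggered SD is acceptable. If you need spontaneous SD in a submerged slice, switch to mice with dual flow.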